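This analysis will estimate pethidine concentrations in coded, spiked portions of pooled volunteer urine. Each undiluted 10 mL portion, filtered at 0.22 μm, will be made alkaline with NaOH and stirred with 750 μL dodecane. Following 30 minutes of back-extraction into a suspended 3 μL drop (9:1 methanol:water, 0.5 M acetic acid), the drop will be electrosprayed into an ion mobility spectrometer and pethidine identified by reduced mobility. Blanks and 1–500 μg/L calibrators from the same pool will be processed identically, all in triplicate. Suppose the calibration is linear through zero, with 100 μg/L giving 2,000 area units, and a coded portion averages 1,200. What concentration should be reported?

The portion should be reported as containing 60 μg/L pethidine. The calibration slope is 2,000 area units divided by 100 μg/L, or 20 units per μg/L, and 1,200 divided by 20 gives 60. This lies well within the 1–500 μg/L range, and the spread of the triplicates will be reported with it.

No correction for enrichment or recovery is needed. Alkali converts pethidine to its neutral form, which enters the dodecane, and the acidic drop then traps it as the cation. Transfer will be incomplete, but the calibrators pass through the same steps with the same volumes and timing, so the slope already includes both the losses and the concentration into 3 μL.

Other urinary bases could be extracted and suppress the electrospray signal. To bias the result, however, they would have to differ between the coded portions and the calibrators, and all come from one pool. The zero intercept also argues against an overlapping background peak. Since the urine was not diluted, 60 μg/L applies directly to the original portion.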